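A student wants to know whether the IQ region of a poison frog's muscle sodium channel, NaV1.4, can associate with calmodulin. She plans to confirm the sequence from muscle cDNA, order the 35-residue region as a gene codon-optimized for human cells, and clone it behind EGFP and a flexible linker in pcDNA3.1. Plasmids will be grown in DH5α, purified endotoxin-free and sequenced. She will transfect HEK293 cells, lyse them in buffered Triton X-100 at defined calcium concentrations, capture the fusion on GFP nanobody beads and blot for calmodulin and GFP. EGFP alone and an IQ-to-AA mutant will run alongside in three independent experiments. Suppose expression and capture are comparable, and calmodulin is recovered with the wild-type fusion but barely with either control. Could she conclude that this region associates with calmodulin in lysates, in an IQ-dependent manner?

Several parts of this experiment could, in principle, bring down calmodulin without any help from the frog sequence. Calmodulin exposes hydrophobic patches when it binds calcium, so it might stick to the beads, the nanobody or EGFP. However, all three are present in the EGFP control, and the mutant also carries the linker and nearly the whole peptide. With comparable expression and capture, general stickiness is a poor explanation for recovery with the wild type alone.

Moving the sequence into human cells raises other questions. Codon optimization changes the RNA and could introduce a cryptic splice site, but a fusion that had lost the motif would hardly respond to substitution of those two residues. The partner is human calmodulin, yet the protein is essentially identical across vertebrates, which makes it a reasonable substitute. Full-length sodium channel clones often rearrange in bacteria, but this short insert has no membrane segments, and the plasmids will be sequenced.

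The lysis and detection steps also deserve a look. Triton X-100 can interact with hydrophobic surfaces and might weaken binding, while calcium can alter affinity and activate proteases. These conditions are shared by all constructs, and they would more readily erase an interaction than create a selective one. Calmodulin is small and acidic and can be lost from blotting membranes, but that would chiefly undermine a negative result. Here it is detected.

What remains is the scope of the claim. Association could arise after lysis or involve a bridging protein, and the isolated region might be more accessible than it is in the intact channel. The alanines might also act by changing the helix instead of removing direct contacts. None of these possibilities contradicts IQ-dependent association in lysates.

She should go ahead as planned. Given the supposed results, she could conclude with high confidence that this region associates with calmodulin in lysates in an IQ-dependent manner at the calcium concentrations tested, with little risk of an artifact.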